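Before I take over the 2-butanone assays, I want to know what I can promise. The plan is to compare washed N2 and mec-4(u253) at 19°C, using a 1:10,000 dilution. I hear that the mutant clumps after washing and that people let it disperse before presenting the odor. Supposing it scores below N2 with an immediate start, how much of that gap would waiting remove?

I cannot promise any amount, and it might be none. The clumping is real and lasts around 15 minutes. Waiting could recover some score if the gradient weakens while the mutants are held up. If they merely reach the spot later, the final index has nothing to recover. The delayed schedule is practical, but its superiority has not been shown.

To claim that clumping accounts for part of a gap, I would have to split each strain's washed batch between immediate and delayed butanone. Azide and counting would follow odor addition at matching intervals, and I would compare the gap, the variability and the fraction trapped.

My assignment is just to compare the strains, so I can skip that experiment. Both will sit on plates without odorant or azide for 15 minutes. After confirming that they have spread out, I will apply butanone and the ethanol control, follow with azide in 5 minutes, and count everything 2.5 hours later. I will report the difference under that schedule without calling it corrected.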